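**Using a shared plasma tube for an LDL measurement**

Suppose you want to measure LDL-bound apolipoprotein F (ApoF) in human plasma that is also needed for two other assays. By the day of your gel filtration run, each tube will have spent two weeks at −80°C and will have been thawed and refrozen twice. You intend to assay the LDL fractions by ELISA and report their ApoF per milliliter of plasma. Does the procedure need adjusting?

**Assessment.** No adjustment is needed. The handling that does distort this measurement is long frozen storage. Over months at −80°C, the LDL peak in human plasma loses ApoF, roughly a fifth by half a year, and a separate ApoF peak develops at about 96 kDa. With plasma that old, the two peaks are added to estimate the LDL-bound amount.

Your tubes will be two weeks old, well inside the two months for which the LDL peak alone is the right measure. The extra thaws do not change this, because the ApoF profile survives several freeze-thaw cycles.

**Procedure.**

1. Thaw and mix the plasma, and measure its lipids before filtering.
2. Pass it through a 0.45 µm filter. ApoF is spared, but up to half the triglyceride can be removed, which is why the lipid assay comes first.
3. Load 250–500 µL onto tandem Superose 6 columns, write down the exact volume, and collect 1 mL fractions.
4. Measure cholesterol in the fractions to locate LDL.
5. Run the ApoF ELISA from ahead of LDL to beyond albumin, and place the limits of the LDL peak at the valleys on either side.
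6. Multiply each LDL fraction's ApoF concentration by its volume, and add the products.
7. Divide this amount by the plasma volume loaded to obtain LDL-bound ApoF per milliliter.
8. Check recovery against the unfractionated plasma. The whole profile, including the HDL-associated peak, should hold about 90% or more of the ApoF applied.

**Action.** Use the shared tubes as planned, and report the ApoF in the LDL peak without any correction.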